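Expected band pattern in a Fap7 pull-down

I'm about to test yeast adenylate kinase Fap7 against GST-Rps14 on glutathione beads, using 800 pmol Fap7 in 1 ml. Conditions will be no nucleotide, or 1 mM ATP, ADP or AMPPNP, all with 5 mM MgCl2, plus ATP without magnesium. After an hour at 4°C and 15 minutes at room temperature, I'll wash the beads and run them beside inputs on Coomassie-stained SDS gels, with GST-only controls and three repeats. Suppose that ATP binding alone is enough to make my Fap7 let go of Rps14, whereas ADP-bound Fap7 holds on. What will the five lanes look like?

The bead lanes show the Fap7 that remains attached to GST-Rps14 after washing. Your Fap7 is at 0.8 µM, so 1 mM nucleotide is in more than a thousandfold excess. If binding alone causes release, any condition that fills the site with ATP or a good mimic should deplete the Fap7 band, whether or not hydrolysis occurs.

Could AMPPNP or magnesium-free ATP simply fail to bind, leaving Fap7 on the beads and making release appear to need hydrolysis? Their affinities would have to fall into the millimolar range. Adenylate kinases generally bind ATP in the micromolar to low hundreds of micromolar range, mainly through P-loop and adenine contacts, and need magnesium much more for catalysis than for binding. AMPPNP usually occupies the same site. At 1 mM, both should fill most sites, although somewhat weaker binding could leave a little more residual Fap7.

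GST-Rps14 should be equally strong in all five lanes, the Fap7 inputs should match, and the GST-only beads should retain essentially no Fap7. The Fap7 band in the pull-downs should look like this:

| Condition | Fap7 band |
|---|---|
| No nucleotide | Strong |
| ATP with magnesium | Faint or absent |
| ADP with magnesium | Strong |
| AMPPNP with magnesium | Faint or absent |
| ATP without magnesium | Faint or absent |

Expect Fap7 to stay in the no-nucleotide and ADP lanes and to be largely lost from the other three.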